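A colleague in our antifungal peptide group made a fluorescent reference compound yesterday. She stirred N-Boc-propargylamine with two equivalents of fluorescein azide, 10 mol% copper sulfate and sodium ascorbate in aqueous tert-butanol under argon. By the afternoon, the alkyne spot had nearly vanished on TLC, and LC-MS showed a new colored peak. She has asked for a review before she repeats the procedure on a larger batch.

The procedure is suitable as written. Catalytic copper without a ligand becomes a concern when the substrate binds metals, as caspofungin and similar peptides can. Their many neighboring hydroxyls and amides may withhold copper from the reaction even after Boc protection, which justifies including 2,2′-bipyridine at the beginning. That explanation is tentative and laboratories disagree, so anyone labeling such a peptide should try it both ways.

Her alkyne, however, is N-Boc-propargylamine. It is a small molecule with a single carbamate and has no cluster of binding groups to surround the metal. Substrates like this often couple well without added ligand, and the fading alkyne spot agrees with that.

She should confirm that the new peak has a neutral mass equal to the alkyne plus the azide and that it shows fluorescein absorbance. She can then scale up with the same reagents, keep oxygen out, follow the reaction to completion and purify as she normally would.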